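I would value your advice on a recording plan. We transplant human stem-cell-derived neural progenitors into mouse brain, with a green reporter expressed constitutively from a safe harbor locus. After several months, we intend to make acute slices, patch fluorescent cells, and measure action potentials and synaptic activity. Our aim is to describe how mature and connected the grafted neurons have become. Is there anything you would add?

Plan for neurons that are no longer green. Even safe harbor reporters can shut off during differentiation, so fluorescent targeting may understate maturity and connectivity. How much is poorly established.

In each animal, identify neurons by human nuclear antigen and NeuN before looking at the reporter. Then count the fraction whose native signal would permit patching. Unless that is nearly all of them, also record dye-filled nonfluorescent cells, confirm they are human neurons, and weight both groups by their abundance. Without those recordings, restrict your conclusions to reporter-positive cells.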